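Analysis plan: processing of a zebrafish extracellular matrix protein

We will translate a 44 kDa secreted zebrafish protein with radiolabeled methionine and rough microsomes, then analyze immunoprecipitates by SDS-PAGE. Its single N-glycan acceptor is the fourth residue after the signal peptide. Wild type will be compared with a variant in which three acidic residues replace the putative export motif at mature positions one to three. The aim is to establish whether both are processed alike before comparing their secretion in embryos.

Band position reflects several things at once: a glycan adds 2–3 kDa, retained signal peptide adds about 0.11 kDa per residue, and charge can alter mobility. An intact sequon therefore cannot identify a band. Acidic residues just ahead of it can prevent glycosylation despite normal cleavage, whereas wild type can be glycosylated beside a motif that binds its receptor co-translationally. This does not happen with every acidic mutant, and results across labs are mixed, so we will test ours.

1. We will build an acceptor asparagine-to-glutamine standard, alone, with the acidic changes, and with a cleavage-blocking mutation.
2. We will score only proteinase K-protected bands, since untranslocated precursor can mimic glycoprotein.
3. All five constructs will run together until the 26 kDa marker exits.
4. We will call the variant cleaved but unglycosylated if it lies below wild type, aligns with both cleavable standards, and is unmoved by Endo H while wild type drops. If those standards disagree, the uncleavable construct will help separate charge effects from failed cleavage.

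If the glycan is absent, we will verify secretion of the glycan-free standard and compare motifs in that background. Digestion will be repeated on embryo material.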